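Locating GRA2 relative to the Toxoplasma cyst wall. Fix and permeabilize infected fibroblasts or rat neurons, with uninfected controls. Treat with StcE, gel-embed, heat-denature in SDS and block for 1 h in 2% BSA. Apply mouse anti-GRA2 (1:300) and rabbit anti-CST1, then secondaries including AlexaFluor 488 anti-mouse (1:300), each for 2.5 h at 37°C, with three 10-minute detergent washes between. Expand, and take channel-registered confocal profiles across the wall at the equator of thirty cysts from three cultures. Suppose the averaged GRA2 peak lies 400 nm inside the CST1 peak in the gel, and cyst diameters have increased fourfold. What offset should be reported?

Let's start with scale. Dividing 400 nm by four gives 100 nm, provided the wall expands like the cyst as a whole. A tough, mucin-rich wall could resist, but StcE and SDS denaturation address that, and a wall that stayed rigid would restrict the diameter or tear. Even a local factor of 3.5 to 4.5 would only move our answer between about 115 and 90 nm.

Could antibody run out on the way in, creating a false GRA2 rim? With a rough diffusion coefficient of 20 µm²/s, 2.5 hours gives about 600 µm of travel, comparable to or greater than the gel thickness. Binding slows that front. Taking roughly 20 nM antibody against a generous 10 µM of accessible antigen, we still get about 25 µm of penetration into the antigen-rich region. Our peaks are only 0.4 µm apart, so the cyst centre might be understained, but a front stalling within the wall is implausible.

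What about nonspecific secondary or background spots? They could mimic individual clusters, but here we average profiles aligned on the wall across thirty cysts. Scattered spots raise the baseline. To create this peak, they would have to rival the specific signal and sit consistently just inside CST1. That is unlikely after blocking and washing, and the uninfected controls show us the general background. Confocal blur of roughly 250 nm also allows us to locate peaks 400 nm apart in separate, registered channels, and equatorial imaging minimises curvature effects.

We should report that the GRA2 peak lies about 100 nm inside the CST1 peak in pre-expansion units, stating the measured 400 nm and the fourfold expansion alongside it. Because we label after denaturation, the antibodies' size contributes only several nanometres on that scale. This is a peak-to-peak offset, so the two distributions may still overlap.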